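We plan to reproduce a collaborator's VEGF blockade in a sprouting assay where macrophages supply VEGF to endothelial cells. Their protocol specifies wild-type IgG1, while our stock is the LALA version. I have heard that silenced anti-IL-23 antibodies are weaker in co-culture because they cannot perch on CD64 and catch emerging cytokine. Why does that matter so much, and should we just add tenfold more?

Titrate both versions fully, in co-culture and premixed with macrophage-conditioned medium, using the same endothelial readout. A premix measures neutralization alone, while co-culture adds interactions with producers. With identical binding arms, a LALA-to-wild-type IC50 ratio that rises only in co-culture therefore implicates the Fc, without showing which IC50 moved.

For THP-1-derived IL-23, that ratio is around ten and depends on Fcγ receptor binding. Capture on CD64 is plausible, but clearance of antibody-bound cytokine would also fit, and VEGF might show no gap. Skip the tenfold correction, and use the wild-type arm as your replication.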